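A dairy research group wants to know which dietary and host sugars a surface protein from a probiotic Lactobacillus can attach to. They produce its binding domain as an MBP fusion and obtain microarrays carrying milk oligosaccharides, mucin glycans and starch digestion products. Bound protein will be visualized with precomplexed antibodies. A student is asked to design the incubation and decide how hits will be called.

**Question 1. The usual precaution is to add 10 mM maltose. Why can that mislead here?**

It may silence the tag only partly. MBP binds maltose with a Kd around 1 µM, so the dose is about 10,000 times Kd. Nevertheless, arrayed maltotriose and longer starch products bind more tightly, probably helped by dense printing and antibody clustering. They can remain positive, and the student, believing the tag blocked, would conclude that the bacterial protein adheres to starch.

**Question 2. What should the student do instead?**

The student should switch to maltotriose. Competition scales as 1 + [competitor]/Kd, so its Kd of roughly 0.16 µM buys about six times more suppression at an equal dose.

Dissolve it at **10 mM in the binding buffer**, such as PBS at pH 7.4 with 0.1% BSA and whatever metals the domain requires. Give the fusion 15 minutes in this mixture before it meets the array, and keep the sugar present whenever antibodies are applied. Follow with three washes, **each containing 1 mM maltotriose**. Only the first two contain 0.01% Tween-20. Dry by spinning.

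**Question 3. Which conclusions will be safe?**

That depends on the controls, because the method has little validation, especially for the washes. Equimolar MBP, detected the same way, should mark the maltodextrins without competitor and leave even the longest ones dark with it. The antibody must recognize sugar-loaded MBP for that darkness to mean anything. Lingering signal calls for less protein or more maltotriose during washing.

A hit is credible when every replicate is positive and the blocked tag is negative. Dark starch spots remain inconclusive, however, because maltotriose might also block the bacterial domain. Answering that part of the group's question means retagging the domain or cleaving off MBP, which can cost considerable yield.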